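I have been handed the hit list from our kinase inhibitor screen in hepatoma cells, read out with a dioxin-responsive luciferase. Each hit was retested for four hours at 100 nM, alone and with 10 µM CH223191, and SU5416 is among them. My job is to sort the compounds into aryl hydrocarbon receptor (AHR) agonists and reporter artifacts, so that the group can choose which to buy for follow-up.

Most people would first discard every hit that survives the antagonist. That would probably cost me SU5416, a real AHR agonist whose signal should barely drop under this hundredfold excess. CH223191 blocks some ligands much better than others.

I will label survivors unresolved. Other labs report mixed results, so I need to check each hit here, running dose curves with and without antagonist and including 1 nM TCDD to prove blockade works. Weakly blocked hits then go into AHR-deficient and wild-type cells. Any that need the receptor stay on the purchase list.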